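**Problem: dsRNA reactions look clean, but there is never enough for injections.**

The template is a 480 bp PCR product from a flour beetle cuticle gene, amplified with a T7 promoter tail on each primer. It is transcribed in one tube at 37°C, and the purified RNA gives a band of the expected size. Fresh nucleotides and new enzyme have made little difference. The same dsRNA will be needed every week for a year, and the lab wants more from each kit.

**Likely cause.** Two tailed primers make promoters that face each other across one target. Polymerases travel in opposite directions on the same DNA and probably obstruct one another, which fresh reagents cannot fix. Outward-facing promoters, each with its own target copy, can give roughly three to seven times as much dsRNA in vitro.

**Remedy.**

1. Replace the PCR template with a plasmid carrying, from left to right, three leftward terminators, the target, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the target again and three rightward terminators. Each terminator set can be T7, rrnB T1, T7.
2. Put the sense sequence on the top strand in both copies. If you invert one, both promoters make the same strand.
3. Assemble the halves separately if the repeat hinders synthesis, and verify that both copies survive cloning.
4. Linearize in the backbone, leaving the terminators attached.
5. Transcribe 250 fmol of template per 20 µL for two hours at 37°C.
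6. Treat with DNase and RNase T1, then purify. Terminators give fewer apparent multimers than run-off transcription, provided that their uneven single-stranded tails are trimmed.
7. Measure the purified product, using dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL). An earlier reading would also count unpaired RNA.
8. Run a native gel. Slower bands suggest multimers, while faster ones may be shorter duplexes. Multiply the yield by the full-length fraction, and use that figure to size the weekly batch.

**Confirming the fix.** The evidence covers few targets under one set of conditions, and the interference is inferred. Run the old and new templates side by side at equal molar amounts. Include your usual incubation time, since longer reactions might narrow the gap.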